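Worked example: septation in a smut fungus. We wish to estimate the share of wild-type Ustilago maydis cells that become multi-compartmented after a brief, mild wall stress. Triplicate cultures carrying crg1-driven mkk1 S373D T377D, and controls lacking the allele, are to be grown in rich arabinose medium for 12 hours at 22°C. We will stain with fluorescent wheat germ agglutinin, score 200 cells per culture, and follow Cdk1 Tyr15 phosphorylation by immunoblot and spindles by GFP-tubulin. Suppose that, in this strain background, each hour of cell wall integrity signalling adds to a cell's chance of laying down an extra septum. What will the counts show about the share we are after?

I start with what an activated kinase allele is good for: showing what a pathway can do when switched on. Using it as a stand-in for stress assumes that the outcome depends mainly on whether the pathway is on, and little on how long. That suits a response that saturates quickly. Does septation here behave that way? By the stated supposition it does not, because each hour adds to the chance of an extra septum.

So I need to compare exposures. Arabinose keeps crg1 induced, and the phosphomimetic Mkk1 cannot be switched off by dephosphorylating those sites. Allowing for induction, these cells will signal for most of 12 hours. A wild-type cell under brief, mild stress signals, repairs its wall and quietens down, perhaps within an hour or so. Septa persist, so the stain records the accumulated history. As a rough illustration, a 5% chance per hour gives about 5% of cells after one hour but about 40% after ten. For the mismatch to be negligible, the durations would have to be similar or the response saturated almost immediately, and neither fits. Stronger signalling from the overexpressed allele could widen the gap.

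Could the other measurements rescue the estimate? The controls lack the allele but also lack the stress, so they supply only a baseline. Cdk1 phosphorylation and spindles describe the cell cycle under sustained activation. Nor can I simply divide by twelve, since signal strength, induction lag and division of unaffected cells all enter the final fraction.

I expect the counts to show more multi-compartmented cells than the controls and to substantially overestimate the share we want, which is probably much nearer baseline. To measure it, I would give wild-type cells the actual brief stress, wash it out, and score septa at intervals over the next cell cycle or two beside mock-treated cells, keeping the induced strain as a positive control.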